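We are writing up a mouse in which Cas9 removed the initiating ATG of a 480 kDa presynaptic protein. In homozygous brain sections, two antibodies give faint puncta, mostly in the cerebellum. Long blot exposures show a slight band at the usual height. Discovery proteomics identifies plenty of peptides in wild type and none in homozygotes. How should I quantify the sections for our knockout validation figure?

Compare your sections with an independent whole-gene deletion before claiming a knockout. Start-site mutants can retain up to about 10% of normal protein, probably through downstream initiation, even past numerous out-of-frame ATGs. This estimate comes from a single protein, and yours may differ. Missing peptides cannot exclude such amounts.

First, measure your mutant's mRNA by qRT-PCR, since normal or raised levels keep translation plausible. Find the next in-frame ATG and check which epitopes its product would retain. Skipping 100 codons removes only about 11 kDa, so your band could be a truncated protein.

Next comes the decisive work. Obtain the deletion allele, confirm its structure, and show that it yields no transcript. Process cerebellum from all three genotypes side by side, including overexposed views. Puncta that disappear only in the deletion indicate surviving protein. Report (mutant − null)/(wild type − null), using unsaturated mean intensities from replicate animals.

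If you must submit sooner, subtract no-primary background, label the remainder possible residual protein, and call the mouse a mutant with strongly reduced expression.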